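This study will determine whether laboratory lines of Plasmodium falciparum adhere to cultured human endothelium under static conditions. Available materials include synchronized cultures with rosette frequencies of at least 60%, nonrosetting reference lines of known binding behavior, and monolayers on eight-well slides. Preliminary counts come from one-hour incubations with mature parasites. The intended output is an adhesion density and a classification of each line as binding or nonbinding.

Classification from the preliminary counts could produce false negatives. Rosettes probably obstruct endothelial contact, and purifying mature parasites substitutes aggregates of infected cells.

The primary analysis will therefore use wells given unpurified rings, which settle before rosetting begins. Each receives 500 µL at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium and is cultured overnight to the pigmented stage. Because attachment is fragile, slides qualify only if cleared by gravity, lying inverted on supports for 30 minutes in warm, bicarbonate-free RPMI, pH 7.2.

After fixation and staining, density will equal total bound infected cells divided by total mm² across at least ten prespecified fields. Fields will be added if clustering makes estimates unstable. A positive call requires binding reproducibly above the nonbinding control and staining of bound cells for the rosetting PfEMP1 variant.

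Since findings vary among laboratories, the analyst must check ring against trophozoite starts for all lines, with matched washing. A difference will not prove shielding, as duration also changes, and adhesion will not establish sequestration in vivo.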